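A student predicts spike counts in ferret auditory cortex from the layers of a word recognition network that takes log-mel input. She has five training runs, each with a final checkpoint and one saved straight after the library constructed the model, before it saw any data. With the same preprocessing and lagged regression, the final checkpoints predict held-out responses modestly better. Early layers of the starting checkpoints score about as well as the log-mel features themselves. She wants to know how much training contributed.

A layer's prediction score depends on the input, the architecture, the weights and the regression. Hold everything but the network's learned state fixed, and write the score as S. Training moves the network from its starting state to its final one, so its contribution is S(final) − S(start).

For any control C, the measured gap is:

S(final) − S(C) = [S(final) − S(start)] + [S(start) − S(C)].

The last bracket causes trouble when C is made by permuting trained weights. Such a network can lose stimulus information that a newly initialized one preserves, and the loss gets counted as learning.

Here, however, the controls were saved straight after construction. They hold default weights and no learned normalization statistics, so C is the starting state and the last bracket is zero. Their early layers also match the regression on their own input, as a sound control should.

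She can therefore subtract as usual. For each run and layer, she takes the final score minus the starting score, then reports the mean and spread beside her spectrogram baseline. The modest gap is the benefit of training.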